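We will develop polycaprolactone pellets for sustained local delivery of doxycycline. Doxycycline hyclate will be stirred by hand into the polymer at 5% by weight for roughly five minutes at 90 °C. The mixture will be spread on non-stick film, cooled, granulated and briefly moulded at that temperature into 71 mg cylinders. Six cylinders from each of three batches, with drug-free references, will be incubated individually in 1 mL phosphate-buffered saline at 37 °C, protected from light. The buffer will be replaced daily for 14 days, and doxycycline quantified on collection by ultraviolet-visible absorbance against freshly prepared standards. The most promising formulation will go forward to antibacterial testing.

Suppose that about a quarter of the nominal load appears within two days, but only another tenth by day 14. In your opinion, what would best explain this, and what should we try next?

Let's follow the 3.55 mg of drug in each cylinder. At 90 °C the polymer melts, but the salt stays largely as solid particles, and such brief heating is unlikely to destroy much. Some may remain on the tools, though hardly two thirds.

In buffer, particles touching the surface dissolve, supplying about 0.9 mg. At 5% loading, most others are isolated within hydrophobic polymer that barely erodes in a fortnight.

Could the buffer be limiting release? Saturation might restrain the initial burst, but later samples average only about 30 µg/mL, well below solubility. Could released drug disappear before we read it? Doxycycline does degrade in warm buffer, but darkness and daily collection should keep losses modest, far short of hiding the missing 2.3 mg.

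Our best explanation is therefore a surface burst followed by slow diffusion, with most of the remaining 65% still trapped. We should dissolve fresh and spent pellets, extract the drug and assay it, ideally by HPLC, to confirm the loading and intact remainder. Then we can blend in roughly 10–20% polyethylene glycol to open water channels, looking for higher daily release after day two without an excessive burst.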